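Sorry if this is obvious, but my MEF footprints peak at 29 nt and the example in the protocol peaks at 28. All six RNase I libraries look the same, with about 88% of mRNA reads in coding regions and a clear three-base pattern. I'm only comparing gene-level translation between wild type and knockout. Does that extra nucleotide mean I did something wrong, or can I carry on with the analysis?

You can carry on, as nothing has gone wrong. A 29 nt peak is normal for mammalian RNase I footprints, and small differences in digestion or library preparation often shift it by a base. Having 88% of reads in coding regions, clear periodicity and six consistent libraries indicates good data.

- Use the same length window for every sample, such as 26 to 32 nt. If you assign P-sites, estimate the offsets from your own reads.
- Count coding region reads, leaving out roughly the first 15 and last 5 codons to avoid start and stop peaks.
- Check that replicates cluster, then give DESeq2 the raw counts. With matched RNA-seq, a genotype-by-assay interaction separates translational changes from changes in mRNA abundance.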